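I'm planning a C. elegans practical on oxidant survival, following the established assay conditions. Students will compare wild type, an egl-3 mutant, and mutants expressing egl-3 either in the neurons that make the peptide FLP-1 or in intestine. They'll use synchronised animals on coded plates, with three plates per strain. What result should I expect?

Whenever an enzyme could be exported, I ask whether it might reach its substrate from the "wrong" tissue. That may explain why intestinal EGL-3 can rescue insulin-dependent dauer formation. Reports of distant rescue are mixed, for unknown reasons, so check which phenotype the evidence concerns before borrowing a prediction.

To blur your comparison, gut-made enzyme would have to restore oxidant survival, and this is a phenotype for which it fails. Expression in the FLP-1 neurons rescues fully.

Run the practical as written. Expect the neuronal line to survive about as well as wild type, and the intestinal line to resemble the mutant.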